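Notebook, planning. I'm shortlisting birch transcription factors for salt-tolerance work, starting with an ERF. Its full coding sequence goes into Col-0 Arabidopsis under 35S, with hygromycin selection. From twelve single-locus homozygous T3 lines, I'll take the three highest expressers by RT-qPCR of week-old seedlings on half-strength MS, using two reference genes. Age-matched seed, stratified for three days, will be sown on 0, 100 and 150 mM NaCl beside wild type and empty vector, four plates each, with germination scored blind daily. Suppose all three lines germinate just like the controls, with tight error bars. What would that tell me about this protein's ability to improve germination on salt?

Tight error bars would make me trust that these seeds behave alike, but I need to work out what was actually different inside them. Could the assay hide a benefit? Col-0 may eventually germinate almost completely at 100 mM, but daily scoring would catch an appreciable change in speed, and 150 mM should leave room for improvement. Age matching and stratification take care of most dormancy differences, so I'm comfortable there.

Silencing could creep in, as it sometimes does with strong 35S lines. Still, I'm choosing expressers at T3, and three independent single-locus insertions are unlikely all to shut down together. Insertion effects are similarly unlikely to cancel a benefit three times over.

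The harder gap lies between the RNA I measure and the protein I need. My qPCR describes unstressed, week-old seedlings, whereas germination is decided in the first days after imbibition, when 35S output may be different. Even abundant message needn't let an ERF accumulate, because plants control many of this family by destroying them. If mine is a group VII member beginning Met-Cys, oxygen and nitric oxide will mark it for degradation, and seeds on an aerated plate could clear it about as fast as they make it. Some DREB-type relatives carry internal destabilising regions instead. Using the full coding sequence preserves any such signal, and all three lines would share it, giving a beautifully consistent null. I haven't established that this ERF is unstable, but nothing in my design would show me if it were.

I would read the result as good evidence that this native construct doesn't improve Arabidopsis germination at these salt levels, and weak evidence about what the protein can do when present. I'm quite sure of that limit, and would mark the candidate unresolved. Before dropping it, I'd inspect the sequence for degradation signals and check protein accumulation in seeds imbibed on salt, using a C-terminally tagged version so that the native amino terminus is preserved.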